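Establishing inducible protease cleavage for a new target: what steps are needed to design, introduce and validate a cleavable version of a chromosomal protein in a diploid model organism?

I would insert three tandem TEV sites into an exposed linker and make that version the animal's only source of the protein. Use an ortholog alignment and a predicted structure to choose three or four poorly conserved, disordered positions where cutting would separate essential domains. Add short flexible spacers and a terminal tag, ideally with a way to detect both fragments. Screen for cleavage in cultured cells or extracts before making animals.

Introduce the best two by CRISPR knock-in, sequence them, outcross and make them homozygous, since a wild-type copy can weaken or mask the effect. A single-copy transgene with native regulatory sequences in a null background is better for comparing many designs. Without protease, confirm normal viability, fertility, expression and localization.

Supply nuclear-localized TEV from a heat shock, drug-inducible or tissue-specific promoter. In eggs and embryos, injecting protease or its mRNA gives sharper timing, but the maternal protein must also be cleavable.

Follow cleavage by western blot over a time course, aiming for over 90% loss of full-length protein, and image chromosome association alongside the phenotype. Include uninduced animals, protease with an uncleavable target, and rescue by an uncleavable copy, which may be partial. Avoid using induced cleavable/+ animals as negative controls, because cutting subunits already built into a structure can destabilize it even when null/+ animals are normal. This may not hold for your protein, so check by scoring them separately against siblings lacking protease. If cutting is complete but nothing happens, the fragments may remain associated and functional, so try another position or use a degron.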